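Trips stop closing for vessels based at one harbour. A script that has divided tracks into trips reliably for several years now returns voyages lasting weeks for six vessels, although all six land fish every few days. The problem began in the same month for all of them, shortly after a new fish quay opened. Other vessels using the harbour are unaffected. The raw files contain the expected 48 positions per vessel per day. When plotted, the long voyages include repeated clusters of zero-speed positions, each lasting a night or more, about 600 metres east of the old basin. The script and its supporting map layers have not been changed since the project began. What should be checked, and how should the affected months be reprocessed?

The new quay almost certainly lies outside the harbour polygon or radius that the script uses. The six vessels now berth there and never register as in port, so their trips run together until they visit a recognised harbour. Vessels using the old basin still close their trips normally.

Overlay the zero-speed clusters on the port layer, and confirm the quay's position from a current chart or the harbour office. A few stops should also line up with landing dates. If the clusters turn out to be inside the boundary, check whether a land mask or other filter removes them before trips are assigned.

To reprocess:

- Add a polygon covering the new berths, with a margin of roughly 100 to 200 metres, under the existing harbour code. Record its opening date and archive the old layer. Simply enlarging the radius risks taking in anchorages or nearby fishing grounds.
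- Rerun from raw positions for all vessels using the harbour, starting at each one's last sound port call before the opening. Process the period continuously so that month ends do not split trips.
- Replace the old trips, keeping a lookup between old and new identifiers, and redo the logbook and sales matching.
- Recalculate days at sea, effort and catch rates. Time at the quay has been counted as time at sea, and possibly as fishing if the speed rule includes zero.

Afterwards, the six should show trips of a few days, with about one landing each, while vessels using only the old basin should be unchanged. For any remaining long voyages, look for unloading stops short enough to fall between the half-hourly positions, and split them using landing records, marking the times as estimated.

A monthly check for vessels stationary near shore for several hours outside any port polygon will catch the next new berth early.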